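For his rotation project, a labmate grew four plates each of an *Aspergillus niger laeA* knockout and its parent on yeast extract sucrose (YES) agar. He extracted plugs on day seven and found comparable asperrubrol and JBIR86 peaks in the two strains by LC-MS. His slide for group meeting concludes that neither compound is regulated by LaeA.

Repeat the comparison on Czapek yeast autolysate (CYA) agar, keeping the incubation and extraction the same. Both compounds, like atromentin, can be made without LaeA on YES but require it on CYA. The switch sacrifices little coverage and exposes losses that the richer agar conceals. Check that the parent produces both on CYA, then look for their loss in the knockout. This pattern comes from a single lineage, so let the new plates settle it for these strains. Meanwhile, the slide should say only that LaeA is unnecessary on YES.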